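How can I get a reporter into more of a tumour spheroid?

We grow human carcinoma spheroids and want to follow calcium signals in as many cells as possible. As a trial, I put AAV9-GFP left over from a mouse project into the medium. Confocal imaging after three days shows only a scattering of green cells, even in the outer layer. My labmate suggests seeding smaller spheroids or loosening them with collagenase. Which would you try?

I would hold off on both and test AAV6. Your outer cells are already bathed in vector and remain mostly dark, so access cannot be the whole problem. AAV9 often disappoints in a dish despite working well in mice, and the capsid alone can make the difference between scattered cells and broad labelling.

AAV6 is the first choice for human kidney cultures and a strong candidate for tumour spheroids. Support across tumour lines is sparse, though, and no capsid wins in every tissue, so run a small screen.

1. Obtain an identical GFP cassette in AAV6, AAV2 and AAV9, and reserve untreated spheroids. If you leave AAV6 out, AAV2 may win while still being a poor option.
2. Dissociate a few matched spheroids and count their cells. Start at 100,000 vector genomes (vg) per cell. Multiply that by the count and divide by the titre in vg/mL to get mL of stock. For 20,000 cells and 1 × 10^12 vg/mL, you need 2 µL.
3. Pipette it into the medium around intact spheroids, held singly in a low-adhesion 96-well plate. Treat monolayers of the same line too, since a capsid that fails there has a problem unrelated to depth.
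4. Image after 72 hours, then dissociate and run flow cytometry. Report the positive percentage of live singlets, using the untreated cells to place the threshold.
5. Section some spheroids, because a glowing shell can conceal a dark middle. If they contain several cell types, stain for each.
6. Put the calcium sensor in the winning capsid and confirm that it responds, as GFP coverage can flatter a more demanding cargo. Use the smallest adequate dose that leaves viability and stress markers unchanged.

If the best capsid labels the rim well and still misses the centre, smaller spheroids become worth trying.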